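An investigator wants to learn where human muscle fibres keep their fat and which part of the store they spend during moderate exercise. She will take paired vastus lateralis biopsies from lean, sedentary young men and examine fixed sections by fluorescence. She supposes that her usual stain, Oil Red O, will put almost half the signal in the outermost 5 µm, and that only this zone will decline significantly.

**1. Would those readings establish that fibres favour their periphery for storage and use?**

No. BODIPY 493/503 would be expected to put only a little over a quarter of its signal in that zone, and can reveal central depletion that Oil Red O does not clearly show. Significance in one zone alone also fails to establish a difference between zones.

**2. Why prefer one dye when they disagree?**

BODIPY detects roughly double the number of droplets, and its content measurements repeat more closely. These advantages justify the choice, although the reason for the disagreement remains open. Membrane lipids might inflate the Oil Red O edge signal, for example, or BODIPY might overcount central droplets.

**3. What should she do?**

She should mount each pair on one slide, label laminin and fibre type, stain with BODIPY for 20 minutes away from light, and image within a day. Holding thresholds constant, she should express stained area as a percentage of each zone's area. Her conclusion about preferential use should rest on the region-by-time interaction in those measurements.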